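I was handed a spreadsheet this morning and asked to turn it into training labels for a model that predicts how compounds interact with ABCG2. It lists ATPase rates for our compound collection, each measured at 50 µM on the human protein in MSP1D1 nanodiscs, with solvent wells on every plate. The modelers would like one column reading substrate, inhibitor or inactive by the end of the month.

My first thought is to label increases as substrates and decreases as inhibitors, but that would misfile topotecan. It is transported and stimulates ABCG2 in liposomes, yet it pulls the rate down in these discs. Nor can I assume that the discs are already running flat out, because the smaller estrone-3-sulfate drives them faster.

Each well reports roughly v = (1 − f) × v_empty + f × v_loaded, with f the share of pumps cycling with drug aboard. A low value tells me only that the loaded cycle is slower than the empty one, which is fast in nanodiscs. Bulky cargo probably delays closure while an inhibitor blocks it, and both read low. So here is what I need to do.

1. Most importantly, I will record the present data as raised, lowered or unchanged in nanodiscs, and keep any liposome values in a separate column.
2. I will request solvent, test compound, estrone-3-sulfate and the inhibitor Ko143 on a single preparation, starting at 37 °C with 2 mM ATP, 10 mM MgCl₂ and 50 µM substrate.
3. I will get concentration series to size the effects, and an independent reconstitution to confirm their direction. The evidence for reversal is narrow, so I want to see it in our hands.
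4. I will have the compounds rerun in proteoliposomes, noting the lipids and sterol, which may matter alongside the scaffold. I need absolute rates too, since a lowered disc rate can exceed a stimulated liposome rate.
5. I will assign final labels only where transport of the compound itself has been measured. Competition with a labeled probe does not prove transport, and hydrolysis is a poor proxy when roughly twenty ATP can be spent per molecule moved.

Everything else stays unresolved. I won't fill gaps by molecular size, because the model would simply learn my unvalidated guess.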